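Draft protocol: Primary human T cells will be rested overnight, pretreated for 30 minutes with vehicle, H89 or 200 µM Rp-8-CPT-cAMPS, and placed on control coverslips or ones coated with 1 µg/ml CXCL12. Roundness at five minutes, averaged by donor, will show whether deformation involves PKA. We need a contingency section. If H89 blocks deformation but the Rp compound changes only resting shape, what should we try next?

Comments: In that outcome, a competitive inhibitor would be reaching its target but failing once the cells were stimulated. Such inhibition depends on the balance between drug and natural ligand, and a burst of ligand can tip it.

In the CEM T cell line, CXCL12 provides a burst of cAMP despite signalling through Gi, partly by a calcium-dependent route. The Rp compound fails there at high chemokine doses, probably outcompeted, yet works at doses three- to fourfold lower. For primary cells this is only a suspicion, but going straight to H89's other targets could mean abandoning the right kinase. Try less chemokine first.

1. Hold the antagonist at 200 µM and titrate the coat downward, including 0.3 µg/ml. Use a dose at which each donor's vehicle cells still deform clearly.
2. Test whether the drug shrinks the change from its own unstimulated baseline.
3. Image cAMP and PKA biosensors every ten seconds after adding soluble CXCL12, titrated separately. If competition is responsible, cAMP should rise and PKA should escape the antagonist at the high dose.
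4. Turn to other kinases if deformation persists while PKA is demonstrably suppressed.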